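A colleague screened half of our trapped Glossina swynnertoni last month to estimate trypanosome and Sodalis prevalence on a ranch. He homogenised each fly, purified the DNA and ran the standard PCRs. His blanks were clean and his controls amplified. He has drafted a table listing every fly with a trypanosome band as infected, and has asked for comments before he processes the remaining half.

The table probably overstates infection, because whole flies contain parasites that were merely swallowed. Their DNA reportedly persists for up to eight days in abdomens, spanning two or three meals, but leaves heads within 24 hours. Relabel these results as DNA detection. For the remaining flies, extract only the head and proboscis, using a fresh blade each time. Screen that extract for Sodalis, T. vivax, T. congolense and T. brucei, which appears there much more often than dissection implies. The timings are preliminary, so compare some paired abdomens, and report head positivity as a proxy that misses midgut-only infections.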